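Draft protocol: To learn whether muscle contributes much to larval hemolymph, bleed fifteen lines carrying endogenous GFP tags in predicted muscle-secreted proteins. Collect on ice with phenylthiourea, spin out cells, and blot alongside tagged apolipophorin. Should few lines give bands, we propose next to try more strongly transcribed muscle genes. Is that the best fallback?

Comments: Melanisation is the usual concern, but cold collection with phenylthiourea covers it.

The fallback assumes that you would recognise a low yield. With any detector of unknown sensitivity, a few hits could mean either few targets or many overlooked ones. Abundant apolipophorin shows only that the blot works. Half or more of circulating proteins can go unseen, probably owing to tag interference, cleavage or background, so you could wrongly dismiss muscle as a source. The limited evidence doesn't suggest that stronger transcription would help. Instead:

1. Obtain five or more comparably tagged, known hemolymph proteins spanning the candidates' abundance, size and processing.
2. Blot and score both sets identically, with untagged and intracellular GFP controls.
3. If no known protein appears, troubleshoot. Otherwise multiply the fraction detected by fifteen, and consider the yield low only if it falls well short of that.
4. Pursue important blanks by enrichment or tagged overexpression in muscle, remembering that overexpression shows only an ability to enter circulation.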